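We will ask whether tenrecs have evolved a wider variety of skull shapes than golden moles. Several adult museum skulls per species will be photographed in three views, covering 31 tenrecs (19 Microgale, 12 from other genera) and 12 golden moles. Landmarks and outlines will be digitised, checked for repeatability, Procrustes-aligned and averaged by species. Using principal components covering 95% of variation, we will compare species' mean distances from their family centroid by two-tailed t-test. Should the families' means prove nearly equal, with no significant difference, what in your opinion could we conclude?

Let's draw two clouds of points, one point per species. Our statistic measures how far the average species sits from its family's centre, so it depends on where species pile up as well as on how many different shapes exist.

Now we mark the 19 Microgale. These closely related, broadly similar shrew tenrecs make up 61% of our tenrec sample. They pull the centroid towards themselves and then contribute 19 short distances. The strikingly different animals, such as the hedgehog-like, streaked and mole-like tenrecs, all fall among the other 12.

Is that enough to hide a real difference? As a rough illustration, let golden moles average 1.0 unit from their centroid. If Microgale average 0.7 and the other tenrecs 1.5, our tenrec mean is 1.01. We get a tie even though tenrecs reach much farther across shape space. Given this sample, dilution on that scale is quite plausible. The t-test cannot repair it, and also treats these close relatives as independent evolutionary outcomes.

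We could therefore conclude only that the average sampled species lies about equally far from its centroid in both families. We could not conclude that they have evolved an equal variety of skulls, and the likelier reading is that the Microgale cluster masks greater variety among tenrecs. To check, we should repeatedly subsample Microgale to one or a few species, recalculating the centroid and distances each time, and compare genus means in both families. We should expect tenrec disparity to rise, probably above that of golden moles.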